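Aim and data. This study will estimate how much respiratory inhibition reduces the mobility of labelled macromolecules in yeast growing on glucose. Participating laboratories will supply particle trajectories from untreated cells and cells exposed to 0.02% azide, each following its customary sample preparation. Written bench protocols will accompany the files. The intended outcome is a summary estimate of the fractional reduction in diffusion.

Analyses will be stratified by how azide reached the cells: directly in growing culture, or in glucose medium after sugar-free washing. The former can roughly double the slowing, so a pooled average would largely reflect the mix of protocols. Within each stratum, we will calculate 1 − K(treated)/K(untreated), where K is the initial mean square displacement slope. Because supporting evidence is narrow, one laboratory will run both preparations in parallel, measuring ATP, cytosolic pH and volume. Unequal acidification will be considered a possible explanation for any gap, and slowing alone will not be interpreted as ATP-driven motion.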